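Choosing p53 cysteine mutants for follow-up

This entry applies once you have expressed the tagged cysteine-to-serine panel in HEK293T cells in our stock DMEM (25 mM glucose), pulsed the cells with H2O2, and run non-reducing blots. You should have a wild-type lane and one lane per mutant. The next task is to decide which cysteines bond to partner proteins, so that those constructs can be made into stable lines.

The usual approach is to score mutants for lost bands, but in stock DMEM even wild-type p53 shows almost no peroxide-induced complexes. Glucose probably fuels their removal through NADPH.

1. Grow and treat the panel in DMEM with 5.6 mM glucose. This matters most, since changing to PBS just for the pulse does not recover the bands.
2. Pilot overnight against several days of adaptation, because the time needed is unknown.
3. Keep wild type in both media, with and without peroxide. Evidence for the glucose effect is limited, and this also exposes oxidation from glucose limitation itself.
4. Include 200 µM diamide for 15 minutes as a positive control. Harvest peroxide dishes early too, since complexes can be brief.
5. Block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse with 100 mM iodoacetamide, to prevent artificial disulfides.
6. Immunoprecipitate to enrich the scarce complexes, and blot with and without reductant to confirm the linkage.

Score mutants only once wild type gives clear, reducible bands.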